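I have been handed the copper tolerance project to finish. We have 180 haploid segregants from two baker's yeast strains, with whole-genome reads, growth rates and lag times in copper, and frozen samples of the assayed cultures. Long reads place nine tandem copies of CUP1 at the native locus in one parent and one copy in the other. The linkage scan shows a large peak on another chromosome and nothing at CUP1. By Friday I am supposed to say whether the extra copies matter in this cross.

The usual move would be to adjust for the large peak, rescan, and dismiss CUP1 if it stays flat. But that only tests which parent supplied the region. An array can shrink or expand while its flanking markers stay unchanged, and neither denser markers nor the parental assembly tells me what each segregant received.

So my first job, and the one that matters most, is to count copies in all 180. I will divide mean deduplicated depth across one repeat unit by depth in single-copy flanks, using a reference with just one unit. If the reads came from other cultures, I will run qPCR on the frozen samples.

Next I will plot copies by flanking haplotype and calculate f, the difference between the class means divided by the parental difference of eight. With a linear effect, the required sample size grows roughly as 1/f², so an f of one half would demand four times as many segregants. I do not know that this array changes, and evidence from other loci cannot settle that. Since depth gives only a culture's average, I will also compare sister clones and parental reads spanning the array.

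Then I will tabulate copies against genotype at the large peak, make sure every available combination is phenotyped, and flag sparse ones.

Coding that genotype as 0 or 1, I will fit trait = a + b × copies + c × genotype + d × copies × genotype. I need both slopes, b and b + d, with confidence intervals. Growth rate and lag get separate fits, because the responsive background could differ. Treating copies as categories will check for saturation, and refitting among carriers of the nine-copy parent's haplotype will separate dosage from linked variants.

Confirmation needs otherwise identical clones with different counts, including a single-copy clone in the responsive background, all recounted during the assay. I will write that dosage matters little only if these tests exclude a meaningful effect. Until I have counts, I can say only that no haplotype effect was detected.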